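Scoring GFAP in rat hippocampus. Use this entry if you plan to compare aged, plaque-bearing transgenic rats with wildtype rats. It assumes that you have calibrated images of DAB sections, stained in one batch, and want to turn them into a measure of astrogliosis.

1. Measure each subregion's total coverage at one fixed threshold, so animals are comparable.
2. Remove small objects from that mask and remeasure. In plaque-rich mice, totals can fall below wildtype while large clusters increase, so treat this as a risk in rats.
3. Try cutoffs of 700, 1400 and 2800 µm², since the middle value is for 40 µm mouse DAB sections at 10×.
4. Check both measures' directions yourself, because labs' findings differ.
5. Report both by subregion, and read consistently higher clustered coverage as evidence of focal astrogliosis.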